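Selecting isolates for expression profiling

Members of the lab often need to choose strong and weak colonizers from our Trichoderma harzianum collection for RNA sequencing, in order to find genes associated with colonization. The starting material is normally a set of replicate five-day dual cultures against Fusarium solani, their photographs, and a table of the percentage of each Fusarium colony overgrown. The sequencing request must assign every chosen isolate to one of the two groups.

Assign groups from Trichoderma DNA copies in the whole Fusarium colony. An isolate that grows densely or invades along the agar beneath its host can look weak from above, and misplacing it undermines the expression comparison.

1. Photograph the plates and note sporulation. Harvesting destroys the culture, and spores and dead cells will contribute DNA.

2. Cut spare plates vertically through the contact zone. Evidence on invasion routes is sparse, so inspect your own pairings, with fluorescent strains if available.

3. Collect all mycelium inside the Fusarium outline, including the overgrowth and the layer on the agar, and none outside. This is the critical step, because plugs and surface scrapings can miss patchy or buried hyphae.

4. Weigh, freeze and homogenize each harvest individually, then extract a weighed portion. Thorough mixing lets that portion represent the colony.

5. Set up absolute qPCR with Trichoderma-specific primers. The target must have the same copy number in all isolates, ideally one, or the ranking will be biased.

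6. Include Fusarium-only DNA, which must be negative, and dilutions of the extracts. These expose cross-reaction and inhibition, respectively.

7. Fit Cq = a + b × log10(copies) to tenfold dilutions of a known standard. Require an efficiency, 10^(−1/b) − 1, of roughly 90–110%, since every count depends on this curve.

8. Compute copies per colony as 10^((Cq − a)/b) × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass). Use this total because loss of Fusarium alone inflates Trichoderma's share of DNA. Suppression needs its own Fusarium assay.

9. Compare log10 totals using plates as replicates, since repeated qPCR wells reflect only assay variation. A mean difference d equals a 10^d-fold change.

10. Submit clearly separated isolates, consulting sections wherever DNA and coverage disagree. Label the groups by colonization only, because DNA abundance does not prove parasitism or disease control.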